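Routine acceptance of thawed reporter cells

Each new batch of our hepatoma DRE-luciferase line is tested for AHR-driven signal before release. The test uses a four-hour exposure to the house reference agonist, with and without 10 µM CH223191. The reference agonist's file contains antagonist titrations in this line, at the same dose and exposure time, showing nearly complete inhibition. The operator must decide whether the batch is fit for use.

1. Use the standard antagonist test. It can mislead with poorly blocked agonists such as SU5416, but our reference is already known to be sensitive under these conditions.
2. Include vehicle and antagonist-only wells, because each supplies a baseline.
3. Divide (combination − antagonist alone) by (agonist alone − vehicle) to measure the remaining induction.
4. Release batches with normal induction and strong inhibition. Otherwise troubleshoot, since blockade is expected here.
5. Check sensitivity again if the agonist or line changes, because findings on resistance are inconsistent between labs.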